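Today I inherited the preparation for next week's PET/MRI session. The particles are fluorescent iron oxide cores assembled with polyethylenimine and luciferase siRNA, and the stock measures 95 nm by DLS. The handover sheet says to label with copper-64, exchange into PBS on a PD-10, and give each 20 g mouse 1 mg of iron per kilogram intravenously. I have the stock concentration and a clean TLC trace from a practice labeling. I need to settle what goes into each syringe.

That 95 nm describes the stock, but the mice get whatever leaves the column. These complexes are held together by charge, and desalting into PBS can itself turn some into micron-sized clumps. Those could stick in lung capillaries and look like uptake. TLC would never warn me.

So I will filter the pool and base the dose on the filtrate. My instinct is to spare fragile particles the membrane, but I should lose only about a fifth. DLS exaggerates large particles, so a prominent aggregate peak need not mean much mass.

1. I will rehearse with nonradioactive copper, sizing after labeling, desalting and filtration. I want one final population with a polydispersity index below about 0.3. On agarose, the filtrate should show free siRNA only when I add heparin.
2. I will equilibrate the column with about 25 mL PBS, load the reaction and collect 0.2 mL fractions in PBS.
3. I will combine about 1 mL where fluorescence and activity peak together.
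4. I will push that through a sterile 0.22 µm PVDF syringe filter.
5. I will measure the filtrate's activity per milliliter, read its concentration against standards of the same particles, and run TLC on the radioactive batch.
6. I will calculate volume as dose per kilogram × body mass ÷ filtrate concentration.

At an iron concentration of 0.2 mg/mL, that would be 1 × 0.020 ÷ 0.2 = 0.10 mL. The volume must fit our animal protocol and supply enough activity and iron for both scans. Using the stock concentration could underdose the mice about twentyfold.

I should also keep chelator loading as low as efficient labeling allows, since particles approaching 200 nm are unsuitable for this filter. The evidence covers one particle platform and the lung benefit is inferred, so my rehearsal must confirm recovery as well as cargo retention.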